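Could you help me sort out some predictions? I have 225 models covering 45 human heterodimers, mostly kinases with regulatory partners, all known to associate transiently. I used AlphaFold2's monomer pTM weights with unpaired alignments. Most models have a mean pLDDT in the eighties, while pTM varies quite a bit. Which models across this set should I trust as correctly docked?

The natural choice is to rank by confidence, but mean pLDDT mainly reports folding, and even pTM and interface pLDDT discriminate docking less well than interface energy. Give every model a Rosetta FastRelax run to ease clashes, keeping backbone and side-chain starting-coordinate constraints at full strength throughout. Then rank by cross-interface energy from InterfaceAnalyzer under REF15. Anything near or below −16 Rosetta units is probably right, even if confidence is moderate. Not every group sees this advantage, so try the scores and cutoff on solved kinase complexes first.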